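A match of just 19 genetic letters may be enough to spoil a control. In gene-silencing screens, an RNA meant to target nothing can lower reporter expression, possibly through such a match to a host gene. Candidates that lower it equally then appear to leave it alone.

Artificial saliva, used to carry product extracts onto oral cells, can be similarly misleading. For unknown reasons, even a salts-only recipe can provoke an inflammatory signal that obscures the product's own. In both cases, the yardstick contains the effect being sought.

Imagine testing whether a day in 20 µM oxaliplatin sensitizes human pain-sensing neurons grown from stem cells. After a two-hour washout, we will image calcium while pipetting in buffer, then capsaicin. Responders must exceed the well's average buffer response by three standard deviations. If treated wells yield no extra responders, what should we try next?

First examine the step assumed to do nothing, because an active blank shrinks real differences. Like the RNA and the saliva, buffer has an effect of its own: it pushes on cells, and oxaliplatin-treated neurons can respond. If just a tenth do, the threshold climbs to roughly the size of a full response, and sensitization can vanish from the count.

Try reanalysis before new reagents. Use pooled buffer responses from untreated wells to set one upper limit, above noise and below clear capsaicin responses. Keep each well's calculated threshold unless it exceeds that limit, in which case use the limit. Finally, tally cells whose buffer response passes the limit as a separate measure of mechanical sensitivity.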